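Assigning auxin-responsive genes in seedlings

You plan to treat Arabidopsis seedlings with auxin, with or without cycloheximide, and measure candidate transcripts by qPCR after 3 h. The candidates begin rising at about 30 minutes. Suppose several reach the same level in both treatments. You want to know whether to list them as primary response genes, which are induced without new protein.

Diagnosis: A match at 3 h is inconclusive. In endothelin-stimulated neonatal rat heart cells, cycloheximide partly suppresses some transcripts early, and the difference is no longer clear at 2 h. Whether seedlings behave this way is unsettled, so assume that a late match could conceal early inhibition.

Action: Set up untreated, auxin-only, cycloheximide-only and combined seedlings in three independent replicates. Pretreat with a dose that blocks translation in your material. Most importantly, harvest all four groups at first rise, about 30 minutes here, as well as at 3 h. Run qPCR and calculate the share of auxin induction lost with the drug at each time.

Interpretation: Look at the drug-only group first. A transcript induced there more than twice as strongly as by auxin rises without new protein and counts as primary. For the others, use 20% inhibition as a working cutoff. List those that stay below it at both times, and leave off any that exceed it at 30 minutes, even if they catch up completely by 3 h.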